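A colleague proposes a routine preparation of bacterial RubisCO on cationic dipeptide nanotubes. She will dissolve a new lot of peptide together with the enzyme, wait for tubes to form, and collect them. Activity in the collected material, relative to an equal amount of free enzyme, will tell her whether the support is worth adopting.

Form the nanotubes without enzyme, pellet them, discard the supernatant, and only then load RubisCO in clean buffer. Allow about three days for assembly and a cold overnight incubation for binding. Some peptides of this class inhibit bacterial RubisCO in their fresh, unassembled state, although their isolated tubes barely seem to affect it. Her plan therefore risks rejecting a good support on weak, inconsistent rates. The culprit is probably free monomer and possibly leftover trifluoroacetic acid, and the change helps in both cases. She should reorder the steps before starting.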